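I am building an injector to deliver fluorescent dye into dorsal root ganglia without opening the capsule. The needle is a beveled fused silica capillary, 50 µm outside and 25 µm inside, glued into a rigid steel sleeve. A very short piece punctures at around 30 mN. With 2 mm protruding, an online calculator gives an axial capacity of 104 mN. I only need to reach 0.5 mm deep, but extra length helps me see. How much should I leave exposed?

Start nearer 0.9 mm. Your 104 mN corresponds to a column with a fixed base and a pinned tip, for which the effective length factor K is 0.7. A ganglion does not dependably supply that pin. The bevel can slide over the capsule, or lodge while the ganglion turns beneath it. Contact differs on each approach, so take the fixed-free case, K = 2, as your starting point. Your 2 mm needle then buckles at about 13 mN, less than half the puncture force.

First, establish the peak force F over several punctures with stubs too short to bow. Longer needles would succeed only at easy sites and bias the estimate downward.

Next, calculate the tube's second moment of area from its outer and inner diameters. This is I = π(D⁴ − d⁴)/64, or 2.88 × 10⁻¹⁹ m⁴.

Now require π²EI/(2L)² > F, which rearranges to L < (π/2)√(EI/F). With E = 72 GPa and F = 30 mN, the exposed length must be below about 1.3 mm.

Only after that should you allow for variable force and tubing tolerances. Designing for twice the force, for example, gives about 0.9 mm, which still reaches your depth.

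If the sleeve blocks your view, consider a stiffer material or a wider tube, still using K = 2. A wider tube causes more injury and will probably need more force, so measure F again and repeat the calculation.

Finally, test repeatedly on fresh ganglia at your surgical angle, with a camera and force sensor running. A flat gel fixed in a dish may miss the problem. Successful entry shows a sharp fall in force, whereas a buckling needle bows without it. Match any buckling loads against the predictions for K = 0.7, 1 and 2 to estimate the actual restraint. This guidance rests on sparse evidence from solid shanks in excised tissue, so check it for your capillary, especially if breathing will move the target.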